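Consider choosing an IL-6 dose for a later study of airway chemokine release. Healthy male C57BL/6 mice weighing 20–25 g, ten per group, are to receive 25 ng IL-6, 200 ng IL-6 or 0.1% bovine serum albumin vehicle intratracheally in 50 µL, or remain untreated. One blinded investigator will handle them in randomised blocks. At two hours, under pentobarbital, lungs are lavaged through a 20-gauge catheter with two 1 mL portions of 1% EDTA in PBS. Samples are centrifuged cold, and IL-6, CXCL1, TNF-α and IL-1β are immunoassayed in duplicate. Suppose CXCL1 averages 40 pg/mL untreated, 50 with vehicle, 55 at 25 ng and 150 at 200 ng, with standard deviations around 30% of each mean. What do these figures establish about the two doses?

Let's start with the comparator. Vehicle mice share the instillation and fluid load, so we measure from their 50 pg/mL. With ten mice per group, 25 ng adds 5 pg/mL, with a rough 95% interval of −10 to +20, while 200 ng adds 100, with an interval of roughly 65 to 135.

Now what else differs between these groups? Lavage recovery varies, and that error would not cancel if it tracked treatment. But we instil the same 2 mL each time, with one blinded operator working in randomised blocks. To explain the high dose, we would need about threefold less dilution in that group alone. Two hours of IL-6 in healthy lungs is very unlikely to do that, so recovery mainly contributes to the scatter we already see.

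The samples also contain EDTA, which the assay standards may lack. That could shift the absolute concentrations, but every group has essentially the same matrix, so the comparison should survive.

What would not cancel is endotoxin in the recombinant protein, because it rises with dose. At a typical specification of under 1 EU per µg, however, 200 ng carries less than 0.2 EU, or roughly 20 pg. That is far below the nanogram to microgram doses normally used to inflame mouse airways. We can check the lot certificate, and flat TNF-α would add reassurance.

So we can conclude that 200 ng raises lavage CXCL1 about threefold at two hours, while 25 ng produces no detectable rise, although a modest one remains possible. The figures do not locate the threshold or show that 200 ng is maximal. Of the two doses, we should take 200 ng into the later study.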